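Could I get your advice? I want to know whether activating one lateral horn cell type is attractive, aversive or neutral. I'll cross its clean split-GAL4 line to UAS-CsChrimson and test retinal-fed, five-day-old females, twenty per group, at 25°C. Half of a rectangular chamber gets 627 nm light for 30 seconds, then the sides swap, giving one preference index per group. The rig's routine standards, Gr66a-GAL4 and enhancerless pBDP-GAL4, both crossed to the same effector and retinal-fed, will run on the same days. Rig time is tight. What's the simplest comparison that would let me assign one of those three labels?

Your label depends on what these flies would have done without activation, so the choice comes down to a baseline. Testing the preference index against zero would be cheapest, but flies can see some 627 nm light, and the lit half may be slightly warmer. Swapping sides cancels a fixed chamber bias while leaving any response to the light itself. Gr66a will show that the rig can drive avoidance that day, although it cannot locate neutrality.

Siblings raised without retinal would match your genotype. However, ordinary food can support some CsChrimson activity, and supplementation may itself affect visual sensitivity, so they would spend rig time on an imperfect reference. Expression in unwanted neurons concerns me less, given that your line is clean.

The enhancerless pBDP-GAL4 cross looks like the free answer, because it shares the effector, diet and test days. Yet it carries one insertion encoding intact GAL4, whereas your flies carry two hemidrivers, usually at attP40 and attP2, in a different stock background. Any basal expression of intact GAL4 can drive CsChrimson, while split halves must leak in the same cell to do so. The standard could therefore have a light preference of its own, through stray activation or background. If it mildly favours the light, a neutral cell type would look aversive, and a mildly attractive one would look neutral. That offset is only a risk, but more replicates would not remove it.

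I would compare your line with an empty split-GAL4, matched for landing sites and crossed to the same effector, retinal-fed and interleaved on the same days. Give it the pBDP slots if the rig's routine allows. Treat each group of twenty as one replicate and estimate the difference in preference index. Call an interval wholly above zero attractive and one wholly below aversive, reserving neutral for an interval inside a narrow margin chosen beforehand. I am quite sure this is the smallest comparison that supports all three labels.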